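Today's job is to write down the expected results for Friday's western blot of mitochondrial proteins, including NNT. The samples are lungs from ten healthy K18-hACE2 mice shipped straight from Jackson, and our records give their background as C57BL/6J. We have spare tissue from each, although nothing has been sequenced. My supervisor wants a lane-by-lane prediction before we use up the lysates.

The natural first answer is ten empty NNT lanes, since C57BL/6J carries a loss-of-function deletion. I cannot justify that for this line. It began on C57BL/6J × SJL/J, and the SJL/J copy of Nnt is intact. Buying directly does not remove that ancestry, so all ten could make the protein. Even in-house backcrossing would not guarantee a uniform set.

I have no verified parental genotypes and no reliable allele frequency for current supplier stock. I will therefore extract DNA from every mouse and run PCR that distinguishes both alleles, alongside known intact and deleted controls.

For any animal with one or two intact copies, I will predict a full-length band. For two deleted copies, I will predict none. A failed reaction gets repeated, and that lane stays marked "either result plausible" meanwhile. These predictions are inferences from genotype, which Friday's blot will check.

I will also give Nnt its own column in our records. A carrier cannot be pure C57BL/6J, although finding the deletion would not establish purity.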